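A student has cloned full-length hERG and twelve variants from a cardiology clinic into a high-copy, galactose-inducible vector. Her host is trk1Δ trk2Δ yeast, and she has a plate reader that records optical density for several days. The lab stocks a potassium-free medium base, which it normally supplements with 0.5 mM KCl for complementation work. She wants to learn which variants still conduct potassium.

**1. What should she expect from the lab's usual medium?**

Every allele will probably look dead, including wild type. hERG needs about 5–10 mM KCl to rescue this host. The likely, though untested, reason is that yeast's very negative membrane potential keeps a depolarisation-activated channel mostly shut.

**2. How should she choose the concentration?**

She should pregrow wild type and empty vector with 100 mM KCl, wash them thoroughly, and inoculate inducing medium at OD 0.05. She then follows both at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM for four to five days at room temperature. Each growth rate is the slope of ln(blank-corrected OD) against time. She picks the largest reproducible wild-type advantage at which empty vector stays nearly flat, probably near 7.5 mM.

**3. What must she check before classifying variants?**

All strains should grow similarly at 100 mM. Labs have had mixed results, so she must confirm rescue herself. Discrimination among patient variants is unproven, so she also needs a known inactive allele.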